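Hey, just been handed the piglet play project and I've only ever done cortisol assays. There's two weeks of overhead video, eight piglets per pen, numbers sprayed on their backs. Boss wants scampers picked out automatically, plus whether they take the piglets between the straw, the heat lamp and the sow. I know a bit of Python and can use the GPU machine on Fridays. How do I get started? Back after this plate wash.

Start with a small hand-scored sample, then track the piglets and detect scampers from their movement.

1. Agree with your boss what counts as a scamper, and score an hour of varied clips in BORIS.
2. Before Friday, label snout, shoulders and tail base in about 200 frames in SLEAP. Train on the GPU and test on short clips.
3. Flag fast movement, tuning the threshold against your scores and validating on fresh clips.
4. Outline the straw and lamp, and track the sow if she's loose. Record each piglet's zones in order before, during and after each scamper, since a burst may cover only the fastest part of a journey. Try about a second on each side and adjust against your clips, as longer windows touch more zones by chance.

Ask whether pen totals are enough. SLEAP won't automatically read the sprayed numbers, and identities swap in huddles, so individual results need manual correction.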